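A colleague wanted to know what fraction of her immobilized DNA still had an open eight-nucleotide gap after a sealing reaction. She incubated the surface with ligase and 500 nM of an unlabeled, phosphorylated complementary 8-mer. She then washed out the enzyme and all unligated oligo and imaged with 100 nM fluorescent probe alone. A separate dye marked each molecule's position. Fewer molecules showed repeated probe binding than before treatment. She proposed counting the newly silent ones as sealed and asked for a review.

Her reading is sound. Lost signal needs more careful interpretation when a complementary oligo shares the solution with the probe. At 100–600 nM, such an oligo can shorten probe visits even without a toehold, so a decline cannot be assigned wholly to occupied sites. Laboratories disagree on how general this is, and anyone imaging such a mixture should check dwell times with matched and mismatched competitors.

Here, the unligated oligo was removed before imaging. Nothing remains to disturb a bound probe. A sealed molecule offers no gap, while an open one meets the same solution as before. She can proceed with ordinary counting.

1. Align the movies from before and after treatment using the marker dye. Keep only molecules present in both, so that detached DNA is not scored as sealed.

2. Restrict the analysis to molecules that bound probe repeatedly beforehand. A site that was never accessible says nothing about the reaction.

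3. Set an event-count threshold from empty regions of the surface, and apply it to both movies. Probe concentration, buffer, temperature and illumination should also match.

4. Confirm that the recording is long enough for an open gap to collect many visits. The event rate from before treatment is suitable for this estimate.

5. Calculate the open fraction as the number of retained molecules still binding divided by the total number retained. One minus that value is the sealed fraction.

6. Process a no-ligase channel identically, as for any ligation assay. If some of its molecules also fall silent, divide the sample's open fraction by the control's.

7. Repeat on independent surfaces and report the spread.

She needs neither a competitor titration nor a concentration-dependent dwell model to answer her question.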